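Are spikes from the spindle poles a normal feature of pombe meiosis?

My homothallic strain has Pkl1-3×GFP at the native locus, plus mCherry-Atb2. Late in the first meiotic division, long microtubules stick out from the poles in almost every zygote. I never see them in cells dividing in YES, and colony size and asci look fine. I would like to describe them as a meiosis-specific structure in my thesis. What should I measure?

First measure how often they occur with untagged Pkl1. Protrusions are a hallmark of Pkl1 loss, and this fusion can look healthy in rich-medium mitosis while giving them in essentially every meiosis I. Your asci do not clear it, because those spindles often still complete division.

Film your strain beside one carrying only mCherry-Atb2. Include mitosis in YES, mitosis in vegetative cells on the mating pad, and meiosis I, so that you can separate medium from division type. Acquire stacks each minute for three to four hours, through spindle breakdown, aiming for about 20 cells per group.

Count protrusions by eye, as pole-to-pole measurements miss them. Also compare length, duration and speed separately for assembly, metaphase and anaphase. Expect the tagged meiotic spindle to be shorter at metaphase and to stay there longer.

If the spikes are much rarer without the tag, you are looking at partial loss of function. Describe normal anaphase from the untagged strain, and reserve the fusion for phases that match it, probably assembly.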